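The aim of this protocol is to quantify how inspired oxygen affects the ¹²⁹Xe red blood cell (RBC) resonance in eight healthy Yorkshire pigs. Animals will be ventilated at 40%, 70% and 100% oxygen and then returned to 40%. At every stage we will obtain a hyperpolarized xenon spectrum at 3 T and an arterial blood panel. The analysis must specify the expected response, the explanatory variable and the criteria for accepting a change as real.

The primary model will relate RBC shift to arterial oxygen pressure (PaO₂), with a separate intercept for each animal. Saturation will be at its ceiling and cannot distinguish these stages. The human calibration is also unsuitable because its direction is opposite to that in swine, where the resonance appears to decline even after saturation is complete.

We anticipate a slope near −0.01 ppm per mmHg, amounting to approximately 2 ppm overall. Prior evidence is sparse, so the slope will be estimated freely and the linear model compared with shift = a − b × ln(PaO₂).

Eligible spectra must follow about 20 minutes of equilibration and an immediately preceding blood sample, with standardized inflation and no prior gadolinium. Time-domain fits will use a Voigt membrane component and Lorentzian RBC and gas components, initialized from the cohort's average spectrum.

A response will be accepted if RBC-membrane separation contracts as PaO₂ increases and recovers at the final stage, with membrane movement of only about 0.1 ppm. Equal displacement of both peaks will be treated as a probable reference effect. Conclusions will apply only to healthy pigs.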